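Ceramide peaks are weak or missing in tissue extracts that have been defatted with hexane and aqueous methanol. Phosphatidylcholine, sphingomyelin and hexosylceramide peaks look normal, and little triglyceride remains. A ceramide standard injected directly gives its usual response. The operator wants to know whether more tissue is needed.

Check the methanol's water content before using more tissue. Water pushes ceramides of all chain lengths into hexane while the more polar classes stay put. In one 2:1 hexane/methanol partition, 5% water costs more than half the signal that water-free methanol would give. Remake the solvent at 2% water by volume, which costs around a quarter and still removes most triglycerides and cholesteryl esters. Confirm the cause by looking for ceramides in the saved hexane. Include deuterated ceramide before extraction to correct the remaining loss, although it cannot recover sensitivity.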